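In rat kidney NRK-52E cells, the PKR kinase inhibitor C16 (5 μM, one hour before and during stress) blocks stress granules without lowering eIF2α phosphorylation. These cytoplasmic RNA–protein clusters typically form when kinases such as PKR phosphorylate eIF2α and stall translation, so crediting their loss to inhibition of that signal would be wrong here.

The block occurs with arsenite or with puromycin (2.5 μg/ml) plus the chaperone inhibitor VER-155008 (10 μM). C16 also moves the nuclear RNA-binding proteins HuR and TIA-1 into the cytoplasm. Relocation and granule suppression likewise follow pretreatment with the transcription inhibitor actinomycin D (5 μg/ml, 90 to 180 minutes) or recent recovery from arsenite. Actinomycin D also leaves eIF2α phosphorylation efficient. Its effect needs the nucleus: it does not block arsenite-induced granules in enucleated cells.

One possible explanation is that relocated proteins keep untranslated mRNA soluble. Alternatively, C16 may alter granule proteins through other kinases, with relocation merely a parallel effect.

Before interpreting an inhibitor's effect, compare vehicle, drug alone, stress alone and drug plus stress, using your own stress, dose and timing. Arsenite at 300 μM for 45 minutes is a workable positive control for granules. Measure eIF2α phosphorylation and score granules by staining endogenous YB-1, a mainly cytoplasmic marker. Also stain HuR and divide its mean nuclear intensity by its mean cytoplasmic intensity. A ratio below the matching drug-free control indicates relocation.

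- If granules vanish while phosphorylation is undiminished, do not credit reduced eIF2α signaling, whether or not HuR moves. First try a lower dose that still inhibits the target, or deplete the target genetically. Neither is established to avoid the problem.
- If granules and phosphorylation both fall, confirm the target genetically.
- If granules form normally, proceed with the usual controls, noting any HuR shift as a side effect.

To test reversibility, wash out the drug while maintaining stress. Under puromycin plus VER-155008, granules and nuclear HuR return within about an hour of C16 removal. Recovery does not identify the drug's target.

The effect isn't established for other cells, doses, kinase inhibitors or triggers, so run the comparison there, especially when granule loss would be read as proof of PKR dependence. For repeated stress, include previously unstressed cells.

Ordinary granule scoring remains right for a first arsenite exposure without inhibitors, and a blot suffices if you only want to know whether phosphorylation falls. Whenever an inhibitor removes granules, measure eIF2α phosphorylation and confirm the target genetically before naming the kinase responsible.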